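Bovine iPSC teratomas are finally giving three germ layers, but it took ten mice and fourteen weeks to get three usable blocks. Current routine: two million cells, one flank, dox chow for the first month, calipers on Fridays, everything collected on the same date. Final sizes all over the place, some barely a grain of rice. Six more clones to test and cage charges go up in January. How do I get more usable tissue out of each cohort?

Try keeping dox on longer and collecting much sooner after withdrawal. If your clones still need the transgenes, even established grafts can shrink within days, so your rice grains may be what's left after ten weeks off dox.

Also inject both flanks and collect each mouse when its grafts are ready. That doubles your chances per cage and stops you harvesting slow growers too early. Check now whether your protocol needs amending for two sites and their combined tumor burden.

For the next cohort, I'd make these changes.

- Withdraw dox by size. Start chow two days before injection and stop when the larger graft approaches 10 mm, allowing roughly seven weeks. Chow is shared, so switch by cage or use females you can regroup.

- Measure twice weekly once grafts are palpable, then daily off dox. Collect about a week after withdrawal, sooner if the diameter halves or falls to 5 mm, with humane limits taking priority. Timing in bovine lines is uncertain, so check your Friday records for shrinkage after dox ended. Clones whose grafts hold their size can mature longer. End mice with nothing palpable by week ten.

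- Make the injections consistent. Pretreat with 10 µM Y-27632 for an hour and give about five million cells as small clumps in 100 µL of cold 50% Matrigel. Remix before loading each syringe, inject within 30 minutes or so, and pause before withdrawing to limit leakage.

- Get more from each graft. Cut large ones into 3 mm slices, fix for 24 hours and embed everything. Examine several levels before calling a germ layer absent, saving unstained sections between them for lineage and donor markers, as younger tissue is harder to identify. Process the rice grains in biopsy bags, including any you've kept, as they can contain all three layers.

Three mice per clone gives six sites each, and eighteen females fit in four cages if five per cage is allowed. Keep one clone per mouse so a fast line can't force early collection of a slow one. Run the clones together to get ahead of January, after checking mycoplasma and chromosome counts.

If takes remain poor, move to NSG mice if you aren't using them already. Reserve kidney capsule grafts for clones that fail twice, since they usually take better but need surgery and can't be followed with calipers.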